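Any method that recovers some sequences better than others distorts a mixture, and repeating it repeats the distortion. The first nCounter human microRNA panel, which counts small regulatory RNAs, can miss miR-124 even when it dominates induced neurons. Nobody knows why. Every other microRNA's share swells, and finding the gap takes a different method, quantitative PCR.

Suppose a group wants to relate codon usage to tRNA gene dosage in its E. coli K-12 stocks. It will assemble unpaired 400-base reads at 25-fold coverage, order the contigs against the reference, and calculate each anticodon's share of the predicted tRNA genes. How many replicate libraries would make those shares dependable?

No number would. Assembly is the selective step here, and tRNA genes in long repeats are the overlooked members. Their anticodons will read low and the rest high, with replicates agreeing on a false picture of dosage.

Unlike the panel's blind spot, this one is understood. Repeats longer than a read break contigs, and ordering can discard the short pieces. Tandem arrays tend to drop out completely, without leaving one copy of each gene, and most tRNAs in rRNA operons are lost as well. About 46 of 86 genes remain, even with more coverage. The group should spend its replicate budget on reads that span whole arrays and operons, confirm that those loci are assembled, and only then calculate shares.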